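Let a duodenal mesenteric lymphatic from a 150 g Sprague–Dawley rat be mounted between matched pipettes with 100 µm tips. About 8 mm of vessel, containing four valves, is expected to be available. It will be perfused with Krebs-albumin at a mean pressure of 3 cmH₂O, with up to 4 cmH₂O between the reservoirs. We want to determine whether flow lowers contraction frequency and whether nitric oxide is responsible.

The reservoirs set pressure, while the endothelium senses shear. Approximating the flow as steady and laminar gives

Q = ΔP/(Rp + Rv) and τ = 4ηQ/(πr³),

where Rp is the resistance of pipettes and tubing, Rv that of the vessel, η viscosity and r radius. Added length and valves raise Rv, so shear τ falls at a fixed ΔP.

We now assume that this fall leaves too little shear to release much nitric oxide. That step is likely but unproven. What is known is that segments with three or four valves rarely slow under these conditions, while most two-valve segments do, although animal batch or preparation could explain part of the difference.

Hence we trim to two valves and calculate the inhibition as

I = 1 − f(5/1)/f(3/3),

with frequency f counted for two minutes at each inlet/outlet setting. Expect I to be around 0.5, with considerable scatter.

Blocking nitric oxide synthesis should bring I to about zero, provided no added arginine competes with the blocker. We therefore measure I in the same unsupplemented two-valve segment before and after 20–30 minutes in 100 µM L-NAME.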